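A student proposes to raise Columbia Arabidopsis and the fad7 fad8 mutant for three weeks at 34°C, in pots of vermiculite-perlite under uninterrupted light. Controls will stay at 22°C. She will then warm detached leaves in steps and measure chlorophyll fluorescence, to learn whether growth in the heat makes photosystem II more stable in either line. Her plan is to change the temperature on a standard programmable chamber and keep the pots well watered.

**1. What should she add to the plan, and why?**

She should program at least 80% relative humidity. Anecdote, which is all there is to go on, indicates that these lines need it for weeks of growth above about 32°C. Otherwise she risks measuring failing leaves and blaming temperature alone. She should log conditions at plant height, since 34°C is already around the apparent long-term ceiling, and keep controls near 60% humidity to equalize the air's drying power.

**2. What if humidification would be expensive?**

She should first grow a few seedlings of both lines for three weeks at 34°C under ordinary conditions, with sub-irrigation, or in humid air, recording temperatures and new leaves. Equal growth lets her skip humidifying. Rescue by sub-irrigation calls for better watering, growth only in humid air calls for humidifying, and no growth calls for a lower temperature.

**3. If both lines stalled at 50% humidity, would 34°C be beyond their limit?**

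That result could not establish it. She should regrow them at 80% or higher before drawing conclusions or measuring fluorescence.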